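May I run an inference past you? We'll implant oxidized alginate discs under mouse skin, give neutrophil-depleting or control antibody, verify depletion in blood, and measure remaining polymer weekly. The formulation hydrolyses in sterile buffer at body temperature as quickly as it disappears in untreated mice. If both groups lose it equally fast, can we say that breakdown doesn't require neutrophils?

Most people would ask whether the antibody worked at all, which your blood counts will answer.

A subtler issue is assuming that a treatment took effect everywhere, as when cells expressing one of several co-delivered plasmids are wrongly counted as expressing them all. With hyaluronic acid implants, neutrophils that evade depletion probably provide enough oxidant to conceal their lineage's role.

For survivors to conceal anything, however, the process must need something from cells. Your material hydrolyses at the full rate with no cells present, so there is no missing activity for hidden neutrophils to explain.

Compare the two curves as planned. If they match, report that depletion leaves degradation unchanged and that, given the buffer rate, this formulation does not need neutrophils to break down.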